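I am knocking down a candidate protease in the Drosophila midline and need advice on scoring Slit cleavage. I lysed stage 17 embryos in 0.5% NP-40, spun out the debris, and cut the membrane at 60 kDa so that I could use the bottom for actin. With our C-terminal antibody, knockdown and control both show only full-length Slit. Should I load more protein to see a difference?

More lysate will not help if the fragment never dissolved, and these blanks cannot measure cleavage in either genotype. I would proceed in this order.

1. Probe an uncut membrane. Certain labs find the fragment around 80 kDa without collagenase, whereas others rarely find it until collagenase reveals it around 40 kDa, on the strip you removed. That discrepancy has no known explanation, so check both sizes whatever your detergent.
2. Run a duplicate with an N-terminal antibody. Signal near 150 kDa indicates that Slit is being cut.
3. Should both C-terminal sizes remain absent, solubilize the debris in hot SDS and load it.
4. Lightly Dounce fresh embryos in M3 medium, collect the cells, and save the liquid for blotting. Incubate washed cells with and without type VII collagenase for 20 minutes at room temperature, then blot released and pelleted material. A band requiring enzyme points to possible matrix retention, once you exclude collagenase cutting soluble full-length Slit.

Compare cleaved fractions between genotypes only when fragment and precursor are recovered and detected comparably.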